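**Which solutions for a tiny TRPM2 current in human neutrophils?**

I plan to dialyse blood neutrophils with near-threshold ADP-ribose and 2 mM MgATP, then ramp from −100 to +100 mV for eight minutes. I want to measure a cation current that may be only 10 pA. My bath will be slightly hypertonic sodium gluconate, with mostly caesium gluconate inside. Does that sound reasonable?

**Best answer:** You also need a blocker. In neutrophils, the "swelling-activated" anion current grows within minutes of break-in, even in a slightly hypertonic bath. Gluconate carries it with about one-sixth of chloride's permeability, so the remainder could pass for TRPM2.

Perforated patch avoids this but cannot deliver ADP-ribose. Keep your gluconate, set pipette ionic strength to the normal 154 mM, and use 100 µM NPPB. That dose inhibits the current in chloride, while its use in gluconate rests on bench experience. Confirm that NPPB spares TRPM2, then include it in every bath.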